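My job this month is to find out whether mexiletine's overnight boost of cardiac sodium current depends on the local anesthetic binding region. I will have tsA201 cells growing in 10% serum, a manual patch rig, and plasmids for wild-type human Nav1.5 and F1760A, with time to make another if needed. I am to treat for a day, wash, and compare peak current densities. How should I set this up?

Most people would run wild type against F1760A and stop, since F1760 is the classic residue for acute block. But F1760A still gains current after a day of mexiletine and washout. I would see that rise and dismiss the region, missing the fact that nearby Y1767A loses the response. So the most useful thing I can do is make Y1767A.

First, I will transfect wild type, Y1767A and F1760A in parallel and split every transfection between 100 µM mexiletine and vehicle. Each construct needs its own vehicle cells, since baseline currents may differ.

Second, I will incubate for 24 hours and wash out before recording, so that acute block does not obscure the rise.

Third, I will record in 15 mM external sodium from a holding potential of −146 mV, corrected for junction potential. I want full current–voltage curves, because a shift in activation can hide a small increase at one voltage. Dividing peak current by cell capacitance gives me density.

Fourth, I will confirm that wild type responds. If it does not, a flat mutant tells me nothing, and I must change the preparation or dose.

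Fifth, I will model density with construct, treatment and their interaction, nesting cells within transfections. The interaction tests whether the responses differ. A significant rise in wild type beside a nonsignificant one in a mutant does not show that. Nor will I assume that F1760A keeps the whole response, since that is not known.

Last, I will check Y1767A's surface expression and gating. Mexiletine might bind there and act as a chaperone, or the mutation might leave current unable to rise even with drug bound. Normal checks would still not prove binding.

I will order the mutagenesis primers today. If Y1767A responds less than wild type, my report will say that the enhancement depends on this residue and leave the binding site open.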